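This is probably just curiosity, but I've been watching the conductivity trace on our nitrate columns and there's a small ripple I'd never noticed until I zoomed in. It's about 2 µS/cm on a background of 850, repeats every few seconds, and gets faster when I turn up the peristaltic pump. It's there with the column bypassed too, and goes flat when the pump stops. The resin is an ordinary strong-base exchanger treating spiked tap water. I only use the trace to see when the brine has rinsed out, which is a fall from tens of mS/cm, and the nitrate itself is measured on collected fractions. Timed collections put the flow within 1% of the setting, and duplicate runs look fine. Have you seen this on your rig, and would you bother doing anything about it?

That's almost certainly pulsation from the peristaltic pump, and I wouldn't do anything about it. I don't have a rig of my own, but it's a well-known effect. Each roller lifting off the tubing gives a brief dip in flow and pressure, which the conductivity cell can register through tiny temperature changes or a small bubble flexing near the electrodes. You've already done the useful tests, since it follows pump speed, stops with the pump and doesn't need the column.

The ripple is about 0.2% of your background and roughly ten thousand times smaller than the fall you're watching, so it can't obscure the end of the brine rinse. Your nitrate results come from fractions that average over many pulses, and your flow checks and duplicates are good.

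If you'd like to satisfy your curiosity, count the ripples during one turn of the pump head, and you should get about one per roller. For a tidier plot, a moving average over 10 to 20 seconds will hide most of it.

I'd only look again if it grew noticeably at the same pump speed or the timed collections began to drift. In that case, flush any bubbles from the cell and check whether the pump tubing has flattened and needs replacing.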